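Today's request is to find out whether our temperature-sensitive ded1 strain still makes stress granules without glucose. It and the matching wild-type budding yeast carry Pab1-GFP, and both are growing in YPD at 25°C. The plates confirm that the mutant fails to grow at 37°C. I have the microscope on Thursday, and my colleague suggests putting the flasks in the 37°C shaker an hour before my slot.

An hour that warm can suppress granules even in wild type, so I could blame Ded1 for an effect of heat. I'll instead resuspend half of each culture in prewarmed 37°C YPD for 10 minutes, starve it warm for 10, and image, keeping fed and 25°C controls. Shifting must cost the mutant more of its response than it costs wild type.

These timings have limited support, so I'll rehearse on wild type. Sparse foci will mean reducing the heat, since granules may dissolve during longer starvation. If the mutant looks normal, I'll try an hour at 33°C.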